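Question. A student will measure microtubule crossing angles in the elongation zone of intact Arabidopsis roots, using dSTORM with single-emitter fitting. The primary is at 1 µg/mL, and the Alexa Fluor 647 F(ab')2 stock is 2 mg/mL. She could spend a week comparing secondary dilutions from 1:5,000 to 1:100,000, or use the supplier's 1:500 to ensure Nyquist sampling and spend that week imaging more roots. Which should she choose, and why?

Model answer. The choice turns on label density in a technique that must detect each emitter separately. Extra label samples a structure more finely only while its signals remain distinguishable. Past that point they overlap, and in a deep specimen the unfocused ones raise the noise, so more label yields less information.

The supplier's dilution gives 4 µg/mL. Because the wall restricts TIRF, she would excite dye below the array as well as crowded dye within it. Shallow crossings could merge, biasing her angles upward, or she might recover no filaments. Imaging more roots would repair neither fault.

She should run the dilutions. Ordinary secondary concentrations can be around a hundredfold too high for whole-root dSTORM, although experience across labs is mixed and she should include 1:500 as a check. With the primary unchanged, she should compare 0.02, 0.04, 0.1 and 0.4 µg/mL, taking 0.04 (1:50,000) as the first candidate. She should select the best background-inclusive precision, and stop diluting before the filaments develop gaps.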